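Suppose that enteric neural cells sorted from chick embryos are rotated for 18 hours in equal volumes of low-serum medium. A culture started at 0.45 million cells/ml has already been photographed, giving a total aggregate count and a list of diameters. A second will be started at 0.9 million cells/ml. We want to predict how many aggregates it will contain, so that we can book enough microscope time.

Begin with where the cells go. A volume V at density C holds CV cells. If division is negligible and a fraction f joins aggregates, those aggregates contain fCV cells. A sphere of diameter d with p cells per unit volume contains pπd³/6. Summing over N spheres gives

fCV = Npπ × mean(d³)/6.

Dividing one culture's equation by the other's, with V and p equal, leaves

N2/N1 = (C2/C1)(f2/f1) × mean(d1³)/mean(d2³).

With equal incorporation, doubling input doubles number only if mean aggregate volume stays constant. Self-limiting growth does not ensure this. Quail enteric aggregates keep roughly the same diameter from 0.17 to 0.5 million cells/ml, but form smaller at higher densities despite more frequent collisions. Because diameter is cubed, even a hypothetical 10% reduction gives 2/0.9³, or about 2.7 times the count.

Plan provisionally for more than double. The quail evidence is narrow and chick may differ, so measure diameters and unincorporated cells at both densities, cube each diameter before averaging, and check the prediction against a whole-sample count.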